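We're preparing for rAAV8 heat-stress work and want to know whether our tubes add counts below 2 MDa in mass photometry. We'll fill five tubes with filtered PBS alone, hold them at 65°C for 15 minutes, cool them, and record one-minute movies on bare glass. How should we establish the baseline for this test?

You're looking for a small signal across a treatment, so ask whether the sample brings a background that the reference can't mimic. Large particles interacting with a detector can do that, and treatment can change how much.

In rAAV8 samples, broad low-mass counts accompany capsids repeatedly binding and unbinding, probably because of transient glass contacts. Heating makes VP1/VP2-containing capsids stick and lowers those counts, so neither buffer nor unheated vector gives a valid subtraction. But all of this requires capsids, and your tubes hold only PBS.

An ordinary buffer blank is right here. Use the same bottle of filtered PBS, both directly and after 15 minutes in unheated tubes. Keep the coverslip batch, movie length and analysis settings the same, and subtract the mean blank count. A reproducible excess is what the tube or heating step adds.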